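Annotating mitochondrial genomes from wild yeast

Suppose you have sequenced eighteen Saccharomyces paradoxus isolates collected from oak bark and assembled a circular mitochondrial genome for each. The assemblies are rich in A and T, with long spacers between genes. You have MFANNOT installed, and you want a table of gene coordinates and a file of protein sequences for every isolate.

Use one genetic code to locate the genes and another to translate them. Saccharomyces uses table 3, but under that setting MFANNOT accepts AUA as a start, although AUA is not an established initiator in yeast mitochondria. Because AUA is common in AT-rich spacers, many starts land too far upstream. The extensions stay in frame and pass checks for missing genes and internal stops.

1. Run MFANNOT with `-g 4` to define coordinates. Tables 3 and 4 share stop codons and both read UGA as tryptophan, so no premature stops appear.
2. Extract and join each gene's exons at those coordinates.
3. Translate them yourself with table 3. Discard MFANNOT's proteins, which have leucine in place of threonine at CUN and isoleucine in place of methionine at AUA.
4. Set the translation table to 3 in exported records.

Confirm that every core gene begins with AUG, and compare N-termini and lengths with curated homologs. Inspect separately for truncations, readthroughs and misannotated introns, which changing tables does not repair.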